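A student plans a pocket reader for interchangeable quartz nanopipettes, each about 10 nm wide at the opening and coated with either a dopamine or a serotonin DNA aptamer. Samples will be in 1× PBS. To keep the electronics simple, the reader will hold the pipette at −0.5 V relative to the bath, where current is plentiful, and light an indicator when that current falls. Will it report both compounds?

**1. What is wrong with the chosen voltage?**

It gives plenty of current, but sensing needs a current that changes with concentration. These pipettes respond at positive bias, on their low-current branch. The negative branch appears to lack a trend, although that finding is less secure. The reader could therefore stay dark with a good sensor attached.

**2. Would reversing the voltage be enough?**

No. At positive bias, dopamine reduces its sensor's current, by about a tenth at saturation, whereas serotonin increases its sensor's current. The molecules have equal charges, so charge cannot supply the sign. An indicator triggered only by a fall would miss serotonin.

**3. How should the reader be built and calibrated?**

Give it a sweep from −0.5 to +0.5 V. Run repeated blanks, several standards and a scrambled-sequence tip, and compare the response with blank drift at each polarity. Store the measured direction for each sensor. Then have the reader report concentration from a calibration of (I − I₀)/I₀ at +0.5 V, where I₀ is that tip's blank current.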